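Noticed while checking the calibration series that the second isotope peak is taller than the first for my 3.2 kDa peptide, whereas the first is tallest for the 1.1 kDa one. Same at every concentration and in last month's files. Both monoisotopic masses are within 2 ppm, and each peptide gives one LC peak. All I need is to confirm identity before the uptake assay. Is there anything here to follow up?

No, there is nothing to follow up. That is the normal isotope pattern for peptides of those sizes.

About 1.1% of carbon is carbon-13, so the more carbons a peptide has, the more likely it is to contain a heavy one. At 1.1 kDa, with roughly 50 carbons, the second peak should be about 60% of the first. At 3.2 kDa, with roughly 140 carbons, it should be about 1.7 times the first, and the third peak will be nearly as tall as the second. The crossover comes at around 1.8 kDa. Because this depends on elemental composition, it stays the same across concentrations and dates, just as you found.

Monoisotopic masses within 2 ppm and a single LC peak each are good routine confirmation for peptides of known sequence. You would only need MS/MS if you had to distinguish sequences of the same composition, such as a peptide and its scrambled control.

Go ahead with the uptake assay. If you are reading it out by LC-MS, sum the first three or four isotope peaks for the larger peptide to capture more signal, and treat standards and samples the same way.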